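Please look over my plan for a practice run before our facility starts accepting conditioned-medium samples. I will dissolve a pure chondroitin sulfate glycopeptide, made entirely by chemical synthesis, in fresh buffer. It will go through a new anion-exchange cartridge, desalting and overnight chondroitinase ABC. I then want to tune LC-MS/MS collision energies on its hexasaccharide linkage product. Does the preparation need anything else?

Your glycopeptide is chemically synthesized and meets only fresh buffer and a new cartridge, so it has no source of nucleic acids. Those matter in conditioned medium, where they co-purify with the chains and can inhibit the lyase, leaving mainly octasaccharides in rat insulinoma material. Save nuclease treatment, heating and washing for the cell-derived samples to come.

For this run, keep longer remnants on the mass list as a routine digestion check, digest as planned, and tune on the hexasaccharide.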